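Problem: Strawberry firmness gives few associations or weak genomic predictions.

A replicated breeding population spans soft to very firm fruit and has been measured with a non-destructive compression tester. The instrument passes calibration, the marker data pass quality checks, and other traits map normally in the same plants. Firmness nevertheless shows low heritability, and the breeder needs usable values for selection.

Likely cause: The reading may be a poor genetic phenotype, possibly because it merges skin and flesh properties with size and turgor. Trained assessors judging each tissue can recover considerably more signal.

Remedy: At the next harvest, adopt two primary traits, a thumb-rub skin score and a gentle-squeeze flesh score, each on nine points. Calibrate assessors as a group. Score three ripe berries per plot in five replicates on the day they are picked, after any compression readings. Obtain adjusted means for each trait from a model with fixed genotype and random date and assessor effects.

Verification: Compare scores and tester on heritability, Vg/(Vg + Ve/r), where the terms are genotypic variance, residual variance and replicate count. Compare predictive ability too, using about 100 random 80:20 splits. Return to the tester alone only if it matches the scores on both, regardless of their correlation.

Limits: This remedy has had little testing across sites and instruments, and may fail among uniformly firm lines. Extra fruit or tighter temperature control might improve the tester.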